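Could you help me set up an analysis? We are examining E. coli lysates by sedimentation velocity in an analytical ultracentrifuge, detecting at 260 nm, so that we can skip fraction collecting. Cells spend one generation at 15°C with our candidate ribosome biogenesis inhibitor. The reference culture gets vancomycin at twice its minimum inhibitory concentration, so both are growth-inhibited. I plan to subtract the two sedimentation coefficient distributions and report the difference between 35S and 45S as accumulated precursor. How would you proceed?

Look at each distribution beside a vehicle-only lysate before subtracting anything. Your reference treatment can itself create a species near 40S, and changing instruments won't remove it from the sample. Subtraction could erase a real precursor signal, while any surplus might just reflect greater damage. The effect is thinly documented and lysis is only a possible explanation, so see whether your reference shows it.

1. Collect additional samples at around 1% and 15% of a generation, including vehicle and a translation inhibitor. Monitor optical density and RNA in the supernatant, and work before lysis or the vancomycin species develops.

2. Run companion preparative gradients from cells given [14C]-uridine with the drug. Absorbance alone may miss the small, rapidly appearing pool that points to an assembly block.

3. Test those fractions for unprocessed 23S ends by primer extension and for assembly factors by mass spectrometry, relative to vehicle.

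4. Wash treated and vehicle cells, chase with 1000-fold unlabeled uridine, and watch for up to three hours for conversion into mature ribosomes.

Report the integral as precursor only where onset, contents and conversion agree.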